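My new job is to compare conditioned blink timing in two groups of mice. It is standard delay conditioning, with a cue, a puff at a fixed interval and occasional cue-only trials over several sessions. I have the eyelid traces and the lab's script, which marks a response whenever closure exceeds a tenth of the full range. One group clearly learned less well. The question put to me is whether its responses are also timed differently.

What is the script actually counting? It will mark any sufficient movement, including small fidgets that have nothing to do with the cue. In a good learner, real blinks swamp those. In a poor learner, they could be a sizable fraction, pulling onset and peak toward mid-window and spreading both out. If I just compare mean latencies, I may measure the learning difference a second time and call it timing.

So I need to compare like-sized responses. I'll begin by plotting each cue-only trial's amplitude against its latency, group by group, to see whether the small ones fall all over the window. Then onset and peak each get this as their primary model:

`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

I mustn't center amplitude within mice or groups, since that discards the very difference I want to account for. I also need a decent range of sizes common to both groups.

I don't know how big the bias is here, so I'll try the script on stimulus-free periods and repeat the comparison, including variability, above a stricter cutoff chosen blind. If big, matched blinks still differ, I have evidence about timing. The unadjusted estimate goes in as well, in case I am adjusting away something real.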